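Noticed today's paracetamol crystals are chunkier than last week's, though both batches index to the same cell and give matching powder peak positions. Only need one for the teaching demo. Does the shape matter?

No, the shape doesn't matter for your demo. The same cell and matching powder peak positions tell you that both batches are the same polymorph. You're seeing a change of habit, which is common in paracetamol because small differences in supersaturation, cooling rate or trace impurities alter how fast each face grows.

Choose according to what you're showing:

- For single-crystal diffraction, I'd take one of today's, since a compact block is easy to centre and keeps a similar volume in the beam as it rotates. About 0.2 to 0.3 mm across suits most laboratory instruments, or nearer 0.1 mm with a microfocus source.
- For looking at faces under the microscope, use the largest well-formed crystal, although a thinner one will show better interference colours.
- For powder diffraction, either batch will do after gentle grinding, which reduces intensity differences from preferred orientation.

A good single crystal will be clear, free of cracks and attached fragments, and go uniformly dark every 90 degrees as you rotate it between crossed polarisers. If you're collecting data live, mount it beforehand, run a quick cell check and have a spare ready. Keep a few of last week's too, as two shapes with one structure make a nice illustration of habit versus polymorphism.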